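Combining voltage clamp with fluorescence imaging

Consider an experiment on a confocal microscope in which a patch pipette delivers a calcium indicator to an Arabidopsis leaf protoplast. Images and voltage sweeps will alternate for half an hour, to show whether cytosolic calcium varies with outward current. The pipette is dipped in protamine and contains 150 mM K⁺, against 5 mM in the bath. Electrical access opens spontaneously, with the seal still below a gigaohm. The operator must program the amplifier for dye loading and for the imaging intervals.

Set the command to 0 mV before the pipette touches the cell. Leave it there for about ten minutes while the dye loads, and return there for 20–30 seconds between sweeps. Informal experience with protoplasts that open before sealing is that a conventional negative hold often brings mounting inward current and loss of the cell, for unknown reasons. At 0 mV the current usually falls and levels off. Channels remain open at this command, so ordinary leak subtraction there would remove real current. Take the baseline images once the current has settled.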